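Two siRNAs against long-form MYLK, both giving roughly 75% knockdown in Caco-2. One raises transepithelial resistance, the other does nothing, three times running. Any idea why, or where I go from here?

My first suspect is an off-target effect from the siRNA that raises resistance, but check where both bind before discarding it. Caco-2 cells express two long splice variants, MLCK1 and MLCK2, and MLCK1 is the main one regulating the tight junction. Losing it should raise resistance, and an assay detecting both could hide unequal depletion. Map the siRNAs and primers, then run MLCK1-specific qPCR on your existing cDNA. Include MLCK2 and, if expressed, short MLCK. Even an isoform lacking the target site can rise with one siRNA and fall with another, so equal knockdown may leave different isoform ratios.

Another possibility is that equal mRNA knockdown isn't giving equal protein loss when you measure resistance, since one siRNA may wear off while the monolayer matures. Harvest the inserts that day and blot for long MLCK and phosphorylated versus total myosin light chain. If only the active siRNA lowers them, replace the inactive one.

If the two look alike, add two fresh siRNAs, ideally within the MLCK1-specific exon, and a C911 version of the active one, which keeps its seed but loses target cleavage. If that control still raises resistance, the effect is off-target. Include mock-transfected inserts and compare cell density, which can itself shift resistance.

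Should that remain ambiguous, try the peptide inhibitor PIK or rescue with siRNA-resistant MLCK1. A TNF challenge after interferon gamma priming may also give you a clearer MLCK-dependent effect than resting resistance does.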